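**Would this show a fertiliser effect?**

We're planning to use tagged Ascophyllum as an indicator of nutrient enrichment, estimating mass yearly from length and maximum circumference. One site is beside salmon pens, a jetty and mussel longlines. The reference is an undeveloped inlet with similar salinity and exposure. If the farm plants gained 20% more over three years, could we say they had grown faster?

**Best answer**

You're reading everything inside the tape as seaweed, and a signal with two inputs exaggerates the one you had in mind. Some enzymes crowded on sensor chips seem to drop their binding partners too quickly, probably because partners that get cut up are counted with those simply released.

Your extra input is mussels, which may settle more heavily near those longlines. About 10% more girth from trapped shells would give your result with no extra growth, so you couldn't claim it.

Don't pick them out, because separating the threaded shoots breaks them. At both sites, record length and circumference 2–3 cm above the holdfast, and note fouling. Calibrate the product on about 200 off-plot plants, cleaned before weighing, and check that the sites' log-log slopes agree before pooling. You'll get a noisier fit, but a measurement you can repeat annually.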